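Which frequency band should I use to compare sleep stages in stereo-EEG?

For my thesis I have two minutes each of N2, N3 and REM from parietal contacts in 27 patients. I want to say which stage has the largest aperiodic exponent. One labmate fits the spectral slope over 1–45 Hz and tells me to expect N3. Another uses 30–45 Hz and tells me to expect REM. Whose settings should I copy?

Each labmate may be right about their own slope, yet probably no stage has a meaningfully larger exponent once you allow for the spectrum's shape. Depth recordings generally show a shoulder, called the knee, and straight lines confuse its location with the steepness beyond it. Model it explicitly and the three exponents come out very close, following neither prediction.

Build your chapter around knee frequency instead:

1. Keep the full 1–45 Hz range, and use 15-second Welch windows.
2. Fit log10 P(f) = b − log10(k + f^χ) together with as many as eight peaks, limiting their widths to 1–12 Hz.
3. Convert k to hertz with k^(1/χ), and note any estimates that land outside the range.
4. Run your main paired tests on each patient's knee frequencies. N3 should sit well below the others, while REM may or may not exceed N2.
5. Show χ and the broadband slope alongside, so readers can see whether a moving knee accounts for the steeper line.

Exact equality of the exponents has not been established. Decide beforehand what difference would matter, and see whether your confidence intervals exclude it.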